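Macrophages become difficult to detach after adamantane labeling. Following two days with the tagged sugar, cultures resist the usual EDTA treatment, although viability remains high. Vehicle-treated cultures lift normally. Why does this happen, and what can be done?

The likeliest cause is activation by the adamantane itself. In RAW 264.7 cells, two days of labeling can raise the integrins CD11b and CD11c along with F-actin, so healthy cells grip harder. The mechanism is unclear, and other macrophages may differ. Endotoxin in the stock could look similar. Altered sialylation or hydrophobic adamantane interactions could also add adhesion that EDTA cannot reverse.

1. Check activation by measuring CD11b, CD86 and F-actin after 48 hours with sugar or vehicle, using 24 hours of 100 ng/mL LPS as a benchmark. A Griess assay can miss this state. Test the stock for endotoxin, and repurify or replace it if contaminated.
2. If the stock is clean, halve the dose, confirming that labeling remains adequate. Shortening to 24 hours may leave too little label. A response to amantadine but not untagged sugar implicates adamantane.
3. Try 5 mM hydroxypropyl-β-cyclodextrin briefly during lifting. Easier release suggests direct adamantane binding. Wash well before any capture step.

The simplest workaround is labeling on non-treated or ultra-low-attachment plastic, then lifting with cold 5 mM EDTA. Gentle scraping or brief Accutase is the fallback, whereas trypsin removes more tagged glycoprotein. Activation can outlast washout by at least two days, so test any later capture using labeled cells with and without cyclodextrin on the target.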